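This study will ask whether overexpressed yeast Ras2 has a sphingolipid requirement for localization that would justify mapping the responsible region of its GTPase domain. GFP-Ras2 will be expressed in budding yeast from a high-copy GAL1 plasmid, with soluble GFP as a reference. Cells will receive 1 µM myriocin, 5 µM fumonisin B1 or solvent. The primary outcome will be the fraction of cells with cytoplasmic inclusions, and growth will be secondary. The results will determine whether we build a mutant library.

The decisive comparison will be between full-length GFP-Ras2 and GFP carrying only the short Ras2 membrane anchor at its C terminus. Under these conditions, that anchor is enough to put GFP into inclusions in most drug-treated cells, whereas soluble GFP remains dispersed. It also worsens growth on fumonisin B1. Relying on the soluble reference could send us searching the GTPase domain for a behaviour that the tail produces unaided.

We will first verify that tail-only GFP reaches the plasma membrane in untreated cells and that all three proteins are present at similar levels. Soluble GFP will be retained to control for GFP expression. Empty vector will be added because both inhibitors slow growth themselves. Every strain will receive every treatment.

Cells will be imaged after 6 hours of galactose induction. For each construct, we will compare the fraction with inclusions in drug and in solvent, then set the full-length response against the tail-only response.

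Growth will be scored from tenfold dilutions on galactose plates after 3 days at 30°C. If both membrane-bound constructs impair it, our first approach will be to match their measured abundance and compare their drug-to-solvent growth ratios. Only a defect beyond that of tail-only GFP will be recorded as possibly specific. Growth and localization will receive separate conclusions.

Can the ratio comparison be relied on to isolate an effect of Ras2 itself? No, that has not been demonstrated. The full protein and the control could affect growth by unrelated mechanisms, so an excess growth defect alone will not trigger the mapping work.

We will build the library if full-length Ras2 mislocalizes under a treatment that leaves tail-only GFP at the membrane. If both form inclusions similarly, we will report that the anchor suffices for the response and will not build it.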